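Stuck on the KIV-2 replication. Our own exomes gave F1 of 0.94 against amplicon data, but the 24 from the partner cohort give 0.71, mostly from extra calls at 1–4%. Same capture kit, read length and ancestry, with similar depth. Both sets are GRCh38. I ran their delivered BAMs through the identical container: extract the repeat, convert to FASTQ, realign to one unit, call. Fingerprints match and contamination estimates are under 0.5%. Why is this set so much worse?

My best bet is the partner's upstream alignment. Your container only sees reads that their pipeline placed in the extraction window, and realigning to one unit can't undo that selection. GRCh38 pipelines differ in aligner, alt handling, decoys and masking. A few extra reads from homologous LPA kringles, forced onto one unit, would give just these 1–4% calls.

Compare the @PG and @SQ header lines, treating any difference as unvalidated, even a BWA-MEM equivalent such as Sentieon. Then take three of the worst samples from complete FASTQs through your own preprocessing and whole-genome alignment before extracting, with the aligner, version, options and reference that gave you 0.94. The likely causes, in order, are:

- Different reads are being extracted. False calls will recur across samples and match other kringles, especially KIV-3. Remapping all 24 your way should fix it, but recheck their F1 against the amplicon data.
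- Their reads were processed differently. Recalibrated qualities and untrimmed adapters survive FASTQ conversion, and duplicate removal changes allele fractions. Use raw reads, or restore original qualities from OQ tags if present.
- Their libraries carry damage. These calls will survive realignment, mostly as G>T or C>T changes with read orientation bias, which you can filter on.

If raw FASTQs aren't available, name-collate and convert the whole BAMs, including unmapped reads. If the gap persists, check that their amplicon truth set was called down to the same fraction as yours. Raising your cutoff is a last resort, because a real variant in one repeat copy also sits around 1–4%.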